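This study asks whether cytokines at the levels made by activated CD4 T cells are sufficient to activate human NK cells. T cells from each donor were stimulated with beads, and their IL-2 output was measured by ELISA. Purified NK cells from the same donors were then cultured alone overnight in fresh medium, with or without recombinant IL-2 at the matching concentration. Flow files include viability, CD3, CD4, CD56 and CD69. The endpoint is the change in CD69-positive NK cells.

NK cells will be identified with the conventional CD3−CD4−CD56+ gate. That definition becomes unreliable when NK cells share a well with activated T cells, where they can pick up CD3 and appear CD4-dim, and a tracking dye must then be applied beforehand. Here the T cells served only to set a concentration. The NK cells received recombinant protein in fresh medium, so there was no activated T cell contact and no label is needed.

The analysis will remove debris, doublets and dead cells, select events negative for CD3 and CD4, and include both CD56-bright and CD56-dim cells. The CD69 threshold will be set with a fluorescence-minus-one control and held constant across each donor's conditions.

Replicate wells will be averaged. For each donor, the untreated CD69-positive percentage will be subtracted from the IL-2-treated percentage. We will display these paired differences and report their mean with a confidence interval, together with viability and event counts. An increase will support the conclusion that this IL-2 dose is sufficient to induce CD69.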